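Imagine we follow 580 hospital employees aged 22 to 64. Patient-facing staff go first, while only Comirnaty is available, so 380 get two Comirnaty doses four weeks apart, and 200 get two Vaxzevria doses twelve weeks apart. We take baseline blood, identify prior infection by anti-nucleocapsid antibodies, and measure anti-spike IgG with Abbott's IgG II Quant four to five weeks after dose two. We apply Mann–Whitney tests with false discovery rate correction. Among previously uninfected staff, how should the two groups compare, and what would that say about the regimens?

The Abbott assay responds to IgG binding the spike receptor-binding domain. Both vaccines encode essentially the same domain, and antibodies to the adenoviral vector do not register. Without a vaccine response, uninfected staff would read near zero.

Unrecognised infection could add signal, particularly in patient-facing staff, because anti-nucleocapsid antibodies wane and infection can follow baseline sampling. However, it would have to affect a large share of that group to move the median severalfold, which is unlikely. Repeating the nucleocapsid test at follow-up would identify most new cases.

Allocation was not random, so age and sex may also differ. Within working ages, these typically alter titres by tens of percent, up to roughly twofold between age extremes. Two overlapping staff groups would differ by much less, far short of the expected vaccine effect.

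Comirnaty recipients should therefore have clearly higher anti-spike IgG, roughly five- to tenfold at the median, and the difference should easily survive false discovery rate correction. This would show that two Comirnaty doses four weeks apart produce higher early binding antibody levels than two Vaxzevria doses twelve weeks apart. The conclusion applies to the regimens as delivered and does not measure durability, T-cell responses or clinical protection.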